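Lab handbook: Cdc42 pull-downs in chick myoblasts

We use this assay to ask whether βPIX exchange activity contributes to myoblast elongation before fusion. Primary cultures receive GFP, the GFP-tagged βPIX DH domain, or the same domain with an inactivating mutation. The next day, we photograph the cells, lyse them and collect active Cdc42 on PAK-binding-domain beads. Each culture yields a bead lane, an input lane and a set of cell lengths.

The inactive domain may raise Cdc42-GTP. Active non-muscle myosin II inhibits Dbl-family GEFs by binding their DH domains, so a fragment that cannot catalyze exchange may still occupy myosin and free the cell's own GEFs. Evidence is limited and differs between labs, so establish whether this happens in myoblasts.

1. Write down everything the fragment binds. Tying up a substrate or activator should lower activity, while tying up an inhibitor should raise it.

2. Use GFP alone as the baseline. This choice matters most, because normalizing to the mutant erases whatever both fragments do. Calculate activation as (bead Cdc42 / input Cdc42) divided by the same ratio for GFP. Similar rises at matched expression suggest a noncatalytic effect.

3. Immunoprecipitate endogenous βPIX and blot for myosin IIB. Choose an antibody that binds outside the DH domain, so that it ignores the fragment. Displacement should reduce myosin per unit of recovered βPIX.

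4. Treat GFP cultures with blebbistatin, starting at 50 µM for 30–60 minutes, alongside vehicle. This tests GEF release without any fragment.

5. Probe for Rac1 as well as Cdc42, because the GTPase that responds varies with cell type.

6. Keep feeding and harvest times identical. Growth factors can disturb the complex, as NGF does transiently within about ten minutes in responsive cells.

7. Test which event comes first, since active Cdc42 can itself break the complex, apparently through PAK1. Check whether displacement survives dominant negative PAK1 and whether depleting endogenous GEFs weakens activation. Several GEFs may need depleting, and these checks will not exclude every alternative.

Do not assume an increase if myosin holds little GEF in your cultures. Full-length inactive GEFs also need separate evaluation, because their other domains can make them dominant negative.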